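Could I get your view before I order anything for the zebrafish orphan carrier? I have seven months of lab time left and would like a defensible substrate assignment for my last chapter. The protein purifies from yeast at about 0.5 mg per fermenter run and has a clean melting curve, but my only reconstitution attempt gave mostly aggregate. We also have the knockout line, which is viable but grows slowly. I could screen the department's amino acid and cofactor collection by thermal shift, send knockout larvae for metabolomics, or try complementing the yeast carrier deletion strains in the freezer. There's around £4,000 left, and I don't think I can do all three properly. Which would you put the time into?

I'd put the time into yeast complementation. The strains are free, your protein already expresses in yeast, and rescue gives functional evidence without reconstitution.

Pick four to six deletions with clear growth defects, prioritising the closest homologues and similar predicted binding sites. Use low and high copy vectors, with empty vector and the native yeast gene as controls, and spot tenfold dilutions on the restrictive medium at 30°C and 25°C. Check mitochondrial localisation before believing a negative, and transform before losing the native gene where deletion destabilises mitochondrial DNA. Allow eight weeks and roughly £700.

Meanwhile, spend just a few days on the thermal shift screen, since it can guide your choice of strains. By nanoDSF, 100 compounds in duplicate need about 200 to 400 µg. Use pH-matched stocks, with amino acids at 5 mM and cofactors at 0.1 to 1 mM, watching for optical interference. Glycine and alanine can stabilise carriers nonspecifically, so don't treat a shift of a degree or less from either as a lead unless carriers with unrelated substrates stay flat under the same conditions.

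Keep most of the money to confirm one candidate by labelled uptake into isolated yeast mitochondria or Lactococcus cells, with a binding site mutant as control. That would make the assignment defensible.

Metabolomics comes last because slow growth changes many metabolites indirectly. It becomes the better option if you have no lead by month three, so freeze five or six pools each of stage-matched knockout and sibling larvae now.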